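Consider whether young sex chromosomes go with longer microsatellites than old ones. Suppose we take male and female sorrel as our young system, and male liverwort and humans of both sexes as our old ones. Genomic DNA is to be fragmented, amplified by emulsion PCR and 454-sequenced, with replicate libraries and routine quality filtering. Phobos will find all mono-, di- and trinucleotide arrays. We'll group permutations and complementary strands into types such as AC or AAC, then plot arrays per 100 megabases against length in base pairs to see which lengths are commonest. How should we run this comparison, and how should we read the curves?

We should process all libraries alike, compare each repeat type at matched read lengths, and read reproducible peaks as common genomic array lengths. A shift towards longer arrays in male sorrel, relative to females and the old systems, would support the association. Could preparation manufacture periodic peaks? Fragmentation would have to break arrays at precise, recurring lengths, which shearing does not do. Each emulsion bead reports many copies of one molecule, so occasional slippage mostly blurs lengths by a unit or so without building a series of peaks. We can therefore compare the curves directly for arrays contained within reads, giving most weight to di- and trinucleotides because 454 sizes long homopolymers poorly.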